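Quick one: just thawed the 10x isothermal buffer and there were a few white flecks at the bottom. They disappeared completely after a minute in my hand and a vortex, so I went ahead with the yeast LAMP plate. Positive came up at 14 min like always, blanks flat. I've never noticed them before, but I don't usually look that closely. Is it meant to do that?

Yes, that's normal. Salts in a 10x buffer become concentrated as it freezes, and some can come out as white flecks. They redissolved completely and your controls behaved as usual, so the plate is fine and you can keep using the tube.

Just thaw it fully, vortex and check that it's clear before pipetting, as drawing liquid off undissolved salts changes the concentration. If flecks ever linger, a few minutes at 37°C should clear them, and you'd only need a new tube if they won't dissolve.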